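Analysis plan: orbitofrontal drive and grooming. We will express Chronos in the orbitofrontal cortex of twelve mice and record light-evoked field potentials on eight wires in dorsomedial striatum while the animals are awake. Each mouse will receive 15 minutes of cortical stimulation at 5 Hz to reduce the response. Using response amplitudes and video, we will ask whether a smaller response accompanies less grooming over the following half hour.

The induction will be changed to two five-minute blocks at 60 Hz, 14 minutes apart, which strongly depress this response. One session of the slice-derived 5 Hz protocol, like theta-burst, leaves it near control levels in awake mice, for unknown reasons. We would risk scoring grooming against a change we never induced.

Test pulses will last 15 ms and arrive at 0.2 Hz, at a power giving reliable responses (8–30 mW), for 30 minutes before and after induction. Half the mice will receive only test pulses on the same timeline. We will average the wires within each mouse and calculate a confidence interval for the group difference in change from baseline.

This comparison is required because results differ between labs, and related slice protocols do work in other pathways in awake mice. Any reduction could reflect synapses, cortical excitability or opsin responsiveness, so we will not call it synaptic without examining evoked cortical spiking.

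If the interval is wide, we will add mice. If depression is clear and lasts through the observation period, we will analyze grooming.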